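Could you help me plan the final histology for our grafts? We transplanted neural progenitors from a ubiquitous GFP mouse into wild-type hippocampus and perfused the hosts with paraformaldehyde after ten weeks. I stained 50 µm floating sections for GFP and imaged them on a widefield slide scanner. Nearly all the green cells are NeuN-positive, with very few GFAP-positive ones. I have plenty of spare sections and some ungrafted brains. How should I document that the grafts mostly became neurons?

The usual approach is to classify every green cell by its marker, but that assumes you detect all donor cell types equally well. After aldehyde fixation, anti-GFP can light up neurons while barely showing astrocytes that also express it. Masked epitopes probably push these thin, dimmer cells below threshold, so a mixed graft could look neuronal. Test whether heat retrieval changes your answer.

Take neighboring sections through each graft and assign one of each pair to heating. Do the same with ungrafted brain. Wash them, then hold the heated set at 80°C for 15 minutes in 0.1 M Tris, pH 8.0, containing 50 mM glycine. Cool and rinse in 0.1 M phosphate buffer. This is the essential step, and you should not count on extra detergent or a room-temperature quench to replace it.

Block everything for 12 hours at 4°C in phosphate buffer with 10% horse serum and 0.4% Triton X-100. In that solution, apply rabbit anti-GFP plus mouse anti-NeuN or anti-GFAP, initially at 1:1,000, for another 12 hours at 4°C. Wash, add fluorescent secondaries at 1:1,000 overnight at 4°C, wash and mount. Save some unheated sections if you want native fluorescence, which heat may weaken.

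Turn off automatic exposure and scan both sets with settings that capture faint astrocytes. Take thresholds from ungrafted tissue given the matching treatment, since heat can shift background, and resolve doubtful overlaps by confocal. In matched regions, divide cells positive for both GFP and each marker by all cells carrying that marker.

If the astrocyte fraction rises, ungrafted tissue stays blank, and markers and morphology hold up, assess graft fate using heated sections throughout. If nothing improves, keep your routine stain. The evidence for this treatment is narrow and may not extend to your grafts or antibody, so let your paired sections decide.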